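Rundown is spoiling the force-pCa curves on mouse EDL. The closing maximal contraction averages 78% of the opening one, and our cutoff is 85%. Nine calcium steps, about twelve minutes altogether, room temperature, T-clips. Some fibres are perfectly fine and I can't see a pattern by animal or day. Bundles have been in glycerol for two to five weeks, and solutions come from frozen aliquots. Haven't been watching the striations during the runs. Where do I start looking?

Start with the striations and the clips. My best bet is that sarcomeres become uneven during twelve minutes of activation, which is long for fast EDL fibres at room temperature. Variation in mounting would explain why some survive regardless of animal or day.

On the next six fibres, set sarcomere length to about 2.5 µm and photograph the middle and both ends before, during and after the run. A fibre that ends up slack, with force restored by resetting its length, has probably slipped in a clip. Disorder spreading from the ends indicates attachment damage. For either, try fixing the tips with glutaraldehyde before clipping, and recheck length after a brief first contraction has seated the clips.

Disorder throughout points more towards too long in calcium. Move on as soon as force plateaus, relax between the higher steps, and use a low-EGTA preactivating solution before maximal contractions so that force rises quickly and evenly. Dropping to 15°C is probably the most useful single change, but it shifts calcium sensitivity, so readjust pH, recalculate pCa and don't pool temperatures.

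Next, plot your existing rundown against storage time and fibre diameter. If older bundles do worse, use them within two to three weeks. If thick fibres do worse, or force recovers after several minutes of relaxation, suspect metabolite build-up in the core. Stir the baths and check that you have about 5 mM MgATP and 15 to 20 mM creatine phosphate, adding creatine kinase on the day. A bad solution batch is unlikely when good and bad fibres share it.

If you still fall short, cut to six or seven calcium levels concentrated around pCa50, vary their order, and include a midway maximum so that you can normalise to interpolated maximal force. Keep the 85% cutoff, because damage can alter pCa50 and slope in ways that normalising won't correct.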